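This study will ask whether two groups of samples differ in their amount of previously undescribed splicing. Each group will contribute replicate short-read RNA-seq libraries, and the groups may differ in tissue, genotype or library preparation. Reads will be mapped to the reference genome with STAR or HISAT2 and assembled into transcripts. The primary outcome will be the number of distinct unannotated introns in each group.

The customary analysis accepts junctions on motif, overhang and read support, which admits false introns that both aligners place between nearby similar repeats. These can carry canonical motifs, turn up in replicate after replicate and even be annotated. They also affect groups unequally. In human cortex, suspect junctions make up five to eight times as much of the spliced alignments with rRNA depletion as with poly(A) selection. Their share is also higher in maize pollen than in leaf, and in methylation-free Arabidopsis than in wild type. We will therefore screen before assembly.

1. We will process alignments with EASTR, which compares 100-base windows around the two splice sites, counts genomic copies of the similar sequence and removes alignments at suspect junctions. Changing aligner settings does not achieve as much.

2. For the materials named above, every sample will be filtered. For other material, we will first inspect the flags from one sample per group, and filter all samples if repeat-bridging junctions could affect the outcome.

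3. We will assemble with StringTie2 and apply the ordinary checks to the remaining junctions. Filtering should remove about 5–20% of unannotated introns in cortex. In maize or Arabidopsis it should remove a few percent, along with up to a few dozen reference transcripts per assembly.

4. We will archive the flagged list, as some entries may be real. Reads from any entry of interest will be realigned end-to-end without splicing. A close fit to a repeat copy will exclude the junction. If the reads fit only when spliced and reach unique sequence on both sides, it will remain a candidate, to be checked for a deletion in genomic DNA and sought in direct RNA reads.

5. We will report each group's flagged fraction and recount distinct junctions. A difference that disappears with filtering will not be called extra splicing, even if the repeats are truly expressed. A difference that remains will go forward to the group comparison.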